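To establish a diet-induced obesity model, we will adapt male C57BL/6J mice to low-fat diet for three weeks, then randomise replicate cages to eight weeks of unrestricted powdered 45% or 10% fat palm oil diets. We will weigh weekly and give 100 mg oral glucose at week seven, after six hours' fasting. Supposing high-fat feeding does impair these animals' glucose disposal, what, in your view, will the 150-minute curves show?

Let's put the dose on the board first, because every mouse gets 100 mg whatever it weighs. With rough weights of 27 g for controls and 34 g for high-fat mice, that is 3.7 versus 2.9 g/kg. Could the smaller dose per kilogram hide the impairment? It could if the extra weight brought proportionally more glucose-consuming tissue. But most of it is fat, while lean mass, which handles most of the load, should be fairly similar. A fixed dose is therefore a fair challenge, and it avoids giving obese mice extra glucose simply for carrying fat.

We might also wonder whether oral delivery could blur the difference, since gastric emptying and incretin-driven insulin release both shape the curve. They can shift the early peak, but they would need to compensate throughout the test to conceal a real disposal defect. With a load this substantial and 150 minutes of sampling, that is unlikely. Six hours of fasting also clears much of the last meal without the marked metabolic shift of an overnight fast.

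So we expect both curves to rise to a peak at roughly 15 to 30 minutes, with the high-fat group probably starting somewhat higher, peaking higher and falling more slowly. Separation should be clearest from about 30 to 90 minutes. By 150 minutes, controls should be near baseline, while high-fat mice may still be somewhat elevated. Their area under the curve should be larger, including after baseline subtraction, showing impaired glucose tolerance.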